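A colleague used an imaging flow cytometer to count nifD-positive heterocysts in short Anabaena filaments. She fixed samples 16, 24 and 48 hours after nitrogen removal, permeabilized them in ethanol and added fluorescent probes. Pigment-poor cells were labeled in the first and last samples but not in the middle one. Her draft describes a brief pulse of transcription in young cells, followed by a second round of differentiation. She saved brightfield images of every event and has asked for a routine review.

The draft assumes that the late positives are young, and that needs checking first. Heterocysts can label until roughly 20 hours, turn blank around 24, and label again as mature cells by 48. Probably the fresh envelope resists permeabilization and loosens with age. This would happen during preparation, so a cytometer is as vulnerable as a microscope.

1. Reopen the saved images with the probe channel hidden. Call pigment-poor cells with thick envelopes mature, and those without them proheterocysts. Use a microscope if the envelopes cannot be resolved.
2. For each class and time, divide labeled cells by all cells in that class. Thick-walled positives at 48 hours count as mature heterocysts.
3. Repeat the series, retaining 48 hours and adding 20, 30, 36 and 42 to bracket the gap.
4. Keep preparation uniform. Use 40–48 TAMRA probes of 20 nucleotides on an abundant target, ideally at least 1,000 bases long. After formaldehyde, apply 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature.
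5. Excite at 561 nm, with filters as close as possible to 565–580 nm for probe and 660–700 nm for pigment.
6. Set heterocyst gates from unprobed cells of matching stage, and regard brightness as semiquantitative. Reserve the correction probe − k × pigment for vegetative cells, with k being their unprobed probe-to-pigment ratio.
7. Confirm specificity in a mutant lacking the probed region, since a downstream insertion may leave the signal intact.
8. Run a ribosomal RNA probe and nifD RT-qPCR at each time. If heterocysts lose the ribosomal signal while nifD RNA persists, the gap points to failed access.

The revision should drop the pulse claim unless these checks support it. It should also say that the permeability explanation is inferred, that the expected timings derive from one strain and protocol, and that late positives may be an aging minority.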